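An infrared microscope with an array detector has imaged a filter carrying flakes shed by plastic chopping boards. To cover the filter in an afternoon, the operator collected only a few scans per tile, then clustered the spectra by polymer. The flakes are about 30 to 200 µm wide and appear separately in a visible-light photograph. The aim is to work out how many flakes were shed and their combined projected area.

A pixel at a flake's edge generally samples less polymer than a central pixel, so its spectrum is weaker. With few scans, it can fall below the quality needed for assignment.

Model a flake as a disc of radius r that loses a rim of width w. The recovered area fraction is (1 − w/r)² for r > w, and zero otherwise. Losing half the radius therefore leaves a quarter of the area, and sufficiently small flakes disappear. These losses accumulate across flakes. Counts behave less predictably, because patchy assignment also splits flakes.

Geometry should therefore come from the photograph, whose outlines do not depend on spectral quality. Threshold it locally and validate the result against hand-marked images. Identity needs just one good spectrum for a uniform flake, so take a longer acquisition near each centre, well inside the material. Count the confirmed flakes and add their optical areas.

Evidence across laboratories is mixed. Test your instrument by overlaying both images, remeasuring unassigned flakes, and dividing mapped area by confirmed optical area.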